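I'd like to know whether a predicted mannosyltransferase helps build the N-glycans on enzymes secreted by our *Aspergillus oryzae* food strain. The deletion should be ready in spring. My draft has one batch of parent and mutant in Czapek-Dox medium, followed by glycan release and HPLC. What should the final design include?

It needs a rich broth beside the Czapek-Dox. In *A. fumigatus* AfS35, Och1-dependent glycans appear in Sabouraud but not minimal medium, where the mutant looks normal. Whether my fungus does likewise needs checking. I'll run both strains in both media, match protein amounts and include uninoculated blanks, counting parental peaks that mutant and blank lack and complementation restores. If the strains match throughout, I'll express the gene constitutively to see whether it can alter glycans when driven hard. If Czapek-Dox shows the difference, I'll keep it.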